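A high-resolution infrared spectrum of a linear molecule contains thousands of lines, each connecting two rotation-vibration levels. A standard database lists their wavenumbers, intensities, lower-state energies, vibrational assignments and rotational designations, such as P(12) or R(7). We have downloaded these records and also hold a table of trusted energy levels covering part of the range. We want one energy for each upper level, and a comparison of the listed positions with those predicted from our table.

Before grouping anything by upper state, identify each line by its lower-state assignment, wavenumber and intensity, and use that identity to check its branch letter. The reason follows from how a record is made.

A transition has wavenumber ν = E′ − E″. A parent list supplies its position, intensity and assignment, which the database recasts in its own format. We then infer J′ as J″ − 1, J″ or J″ + 1 from the letter P, Q or R. If that letter is wrong, E″ + ν remains correct but is filed under another level. Confusing Q with P or R also flips the inferred e/f parity.

Rotational energy is roughly BJ(J + 1), where B is the rotational constant, so neighbouring levels lie about 2BJ apart. With B = 1 cm⁻¹ and J = 20, a misfiled value misses its group by about 40 cm⁻¹. A large fraction of lines can be affected, so even medians can fail. This leads to the following procedure.

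1. Trace the parent list through the reference codes, note which positions are purely calculated, and set aside incomplete assignments.
2. Pair lines on exact lower state, wavenumber within 0.005 cm⁻¹ and intensity within a factor of two, using the same temperature and abundance conventions. Omit branch, J′ and upper parity. Vary the tolerances to confirm unique, stable pairs.
3. Count agreeing, differently labelled and unmatched lines.
4. For disagreements, or if no parent is available, find which allowed trusted level reproduces E″ + ν. Check raw records for parsing mistakes, then correct branch and parity, keeping the originals.
5. Join and group on corrected labels without a wavenumber window, averaging only empirical positions. Report relabellings, position differences and unmatched lines separately.
6. Plot absolute residuals logarithmically against wavenumber, before and after. Label errors should vanish from strong and weak lines alike.

The fault is documented for just one isotopologue in one release, and its cause is unknown. If your count is negligible, match directly on labels.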